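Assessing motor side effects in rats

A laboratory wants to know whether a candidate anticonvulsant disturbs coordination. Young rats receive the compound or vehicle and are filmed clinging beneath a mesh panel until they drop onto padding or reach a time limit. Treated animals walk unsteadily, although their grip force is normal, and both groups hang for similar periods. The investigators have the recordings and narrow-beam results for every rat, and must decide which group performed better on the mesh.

A quick tally of every lost foothold could suggest that the compound improves coordination. Capable animals may climb around and swing from their forelimbs, while unsteady ones keep their hindpaws anchored and stop moving. Giving up support is probably something only a secure animal can afford.

An observer unaware of treatment should therefore keep separate records. Hindpaw releases with the forepaws still gripping count provisionally in the animal's favour. Clear missed grasps and grip losses ending directly in a fall go in their own tally. Forepaw releases are counted with no assumed direction. Motionless episodes are counted and timed, with higher values read as worse. Since pauses may average under 3 s, try a 1 s minimum and settle it on coded pilot footage. Report latency and the number reaching the limit too.

This interpretation rests on limited mouse evidence and needs checking in rats. Within each treatment group, calculate Spearman correlations between each score and beam slips. If releases accompany more slips or early falls, reconsider them as failures. Pausing may also reflect fatigue, sedation or reduced exploration.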